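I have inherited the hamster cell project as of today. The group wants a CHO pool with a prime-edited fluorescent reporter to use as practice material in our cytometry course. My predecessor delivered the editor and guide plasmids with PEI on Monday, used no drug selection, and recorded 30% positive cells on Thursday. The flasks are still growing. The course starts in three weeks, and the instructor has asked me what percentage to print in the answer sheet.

My first impulse is to write 30%, since a genomic edit doesn't wash out. But the percentage also depends on who divides fastest. In HEK293 cells given PEI, the edited share can slide after day three even with a harmless edit. Presumably the cells that swallowed enough plasmid to be edited also suffered most.

If mine lag by d doublings, I get p/[p + (1 − p)2^d]. With p = 0.30, one doubling leaves about 18%. That is only a scenario. The evidence is narrow, toxicity is unproven, and CHO cells may behave differently, so I need my own curve.

1. I'll run the cells every third day until the value levels off. That value goes on the sheet, and I'll log late divided by early as retention.

2. I'll sort bright and dark cells and rest them until they grow normally. Then I'll set up 1:1 mixtures of bright with dark and bright with parental cells, reading them every third day for twelve days. If they stay even while the original flask slips, delivery is the likely culprit.

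3. A silenced reporter would also look like loss, so I'll compare flasks with and without the drug for its linked marker.

4. If too few positives remain, I'll try milder reagents beside PEI and judge them on the same late day. I expect a smaller drop, though probably still a drop.

5. Failing that, I'll integrate guide and editor with piggyBac, keeping a transient comparison. I'll replace CMV with CAG, since CMV can work badly once integrated, attach puromycin resistance through P2A, and keep selecting. If editing is weak a week in, I'll blot for the editor before touching the guide.

6. Should anyone want clones from that pool, I'll first treat it in bulk with excision-only transposase, counterselect against thymidine kinase, and verify removal by qPCR, because unexcised cells can survive.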